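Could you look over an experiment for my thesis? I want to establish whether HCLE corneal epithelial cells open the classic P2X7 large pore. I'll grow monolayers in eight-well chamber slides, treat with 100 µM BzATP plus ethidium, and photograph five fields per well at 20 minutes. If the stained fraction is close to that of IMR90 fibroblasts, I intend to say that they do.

Expect similar fractions, but that won't justify your conclusion. At this dose and duration, HCLE monolayers begin taking up ethidium later than fibroblasts, and the larger dye TO-PRO-3 stays undetectable in attached cells while entering most fibroblasts. A canonical pore should admit both. Your final photographs would miss both differences.

Set up ethidium chambers and separate TO-PRO-3 chambers for each cell type. Give each pairing three treatments: vehicle, BzATP, and BzATP with a selective P2X7 antagonist. Film the whole 20 minutes at 37°C and 5% CO2, then score onset and percentage stained. Leave out shedding cells, which take up TO-PRO-3 when their attached neighbors don't.

Troubleshoot unless the fibroblasts admit both dyes and the antagonist reduces that entry. Require antagonist sensitivity in HCLE too before naming P2X7.

If only ethidium enters, try longer or stronger stimulation with the same controls. This may uncover slow TO-PRO-3 entry, though neither outcome explains the mismatch. Wherever it persists, write "ethidium uptake without detectable TO-PRO-3 entry," give your conditions, and make no claim for or against the pore.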